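Dear colleague,

Around the fifth day of adulthood, a worm carrying a "neuronal" rab-3 reporter can begin to glow in its intestine. Anyone using that promoter to silence a gene may thus credit neurons with a lifespan effect from the gut. A label's specificity at one moment doesn't guarantee it at the next. This brings me to your plan.

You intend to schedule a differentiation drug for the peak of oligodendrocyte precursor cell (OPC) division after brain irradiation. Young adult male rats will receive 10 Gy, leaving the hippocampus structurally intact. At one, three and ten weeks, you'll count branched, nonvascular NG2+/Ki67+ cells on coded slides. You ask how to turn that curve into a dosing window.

Your curve assumes that one marker selects the same cells throughout a changing response. If another population joins temporarily, its timing becomes mixed with theirs. Read NG2 for rab-3, and microglia for the intestine. Your one-week point would be too high, and might draw you to the wrong window.

Dividing microglia increase about eightfold at that time, and the response largely subsides by ten weeks. They can label for NG2 and stay branched without any lesion, so you must exclude them before calling anything an OPC. Include the microglial marker Iba1 with NG2 and Ki67 at every time point, with age-matched shams. Check labeling around each nucleus at 0.5 µm confocal steps. Plot Iba1+ cells separately, and choose your window from the curve for dividing, nonvascular NG2+/Iba1− cells.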